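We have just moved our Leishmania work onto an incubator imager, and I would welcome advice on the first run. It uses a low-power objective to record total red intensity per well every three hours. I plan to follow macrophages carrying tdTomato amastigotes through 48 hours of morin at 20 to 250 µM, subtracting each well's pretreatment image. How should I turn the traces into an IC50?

Base the IC50 on matching chamber slides. Morin, a flavonol aglycone, can add red background within your dose range, mimicking surviving parasites. Pretreatment images miss it, and washing may not clear it.

At 48 hours, fix, Giemsa-stain and count amastigotes in 200–500 macrophages per culture. Calculate burden as percent infected × mean amastigotes per infected cell, and fit 100 × (1 − treated burden/vehicle burden) against concentration.

Thresholds are poorly established, so image treated, uninfected cells at every dose. Keep traces only where those controls stay within vehicle variation and infected signal does not climb with dose.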